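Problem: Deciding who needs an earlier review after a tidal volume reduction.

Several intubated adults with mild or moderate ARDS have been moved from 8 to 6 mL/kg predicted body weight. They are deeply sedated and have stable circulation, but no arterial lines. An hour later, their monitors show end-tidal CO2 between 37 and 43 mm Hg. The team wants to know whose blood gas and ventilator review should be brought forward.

Base the decision on the first breath out after a 10-second end-inspiratory hold, allowing 4 seconds for that exhalation. Routine end-tidal values in ARDS average about 10 mm Hg below arterial, and the deficit grows as CO2 rises, so even a standard correction can miss the patients you are looking for. The hold eliminates the average deficit, probably because gas mixes and approaches venous PCO2, collapsed regions reopen and slow regions then have time to empty.

1. Verify that the patient is haemodynamically stable, entirely passive and able to tolerate a pause.
2. Note the routine end-tidal value. If a blood gas is due, draw it just before the hold.
3. Immediately before measuring, select 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2. Keep the same inspired oxygen.
4. Hold at end-inspiration for 10 seconds, release, and read PCO2 as the first exhalation finishes.
5. Look for a capnogram plateau and an effort-free flow trace. Patient effort can falsely lower the result.
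6. Return to the prescribed settings. Do not average back-to-back attempts, because each can influence the next.

Expect the result to lie 1–2 mm Hg above arterial on average, with individual errors extending about 6.5 either side of that. Add nothing for dead space, since that would correct for a gap that has already closed.

Prioritise anyone reading above 48 mm Hg for a blood gas and review. Roughly a quarter of hypercapnic patients will fall below this cutoff, so clinical concern still warrants sampling.

The supporting evidence is thin and, for ARDS, confined to COVID-19. Check local agreement by calculating the mean difference from blood ±1.96 standard deviations for both kinds of reading, allowing for repeats within patients. Rely on blood gases in severe ARDS, hypocapnia, unstable circulation or brain injury, and whenever tight control is needed.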